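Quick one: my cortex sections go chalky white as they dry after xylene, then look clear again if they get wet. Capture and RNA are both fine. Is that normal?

Yes, that's normal. Once the xylene evaporates, air fills the tiny spaces in the tissue and scatters light, so it looks white. Liquid fills those spaces again and makes it clear. The chalky look is a sign of a well-dried section, which is what you want for capture.

Since your capture and RNA are fine, carry on as you are. Just keep water and humid air off the slides, because moisture reactivates RNases and can hamper pickup. A closed box with desiccant is enough while they wait.

If landmarks are ever hard to see, use the microscope's diffuser if it has one, or photograph the section while it's still wet with xylene and let it dry fully before capturing.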